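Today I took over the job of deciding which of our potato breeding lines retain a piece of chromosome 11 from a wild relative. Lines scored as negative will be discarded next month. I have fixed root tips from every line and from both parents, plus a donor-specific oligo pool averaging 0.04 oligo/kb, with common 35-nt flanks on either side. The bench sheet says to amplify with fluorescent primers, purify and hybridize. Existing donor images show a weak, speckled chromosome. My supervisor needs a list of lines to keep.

I will screen with four secondary oligos in the hybridization, covering both flanks in both orientations. The list depends on trustworthy negatives, and at this density a short donor segment could be present yet too dim to see.

Why four? My amplified probe is double-stranded, and each strand lands on the chromosome with two free flanks of its own. Buying just one secondary per flank would leave two of the four sequences undetected. With one dye from the primer and two per occupied flank, I could average three dyes per strand at best, against five with the whole set. I dislike putting complementary oligos in one tube, but their pairing is not enough to undo the extra labelling, and sparse regions stand to benefit most.

Here is my order of work.

1. I shorten each flank by the 2 nt touching the genomic sequence to give the dye space.
2. I order those two 33-mers and both reverse complements, with our primer fluorophore at each end, and pool them as a 10 µM working stock.
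3. I amplify using the labelled 20-nt flank primers and column-purify. Making single strands would take longer for little or no extra brightness.
4. I put about 1 µL each of probe and stock into our formamide, SSC and dextran sulfate mix, making 18–20 µL altogether.
5. I denature the whole mixture, add it to the denatured slide, incubate overnight at 37°C and wash as normal. One round is sufficient.

This approach has not been widely validated, so I need to see it work on our material. Donor slides with none, two and all four secondaries should get progressively brighter at the same exposure. I will judge the poorest arm and adjust amounts using the cultivated parent as my background control.

Only then will I score the lines, with a donor slide in every batch. My report will say that a negative cannot exclude donor DNA in repetitive regions where the pool has no oligos.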